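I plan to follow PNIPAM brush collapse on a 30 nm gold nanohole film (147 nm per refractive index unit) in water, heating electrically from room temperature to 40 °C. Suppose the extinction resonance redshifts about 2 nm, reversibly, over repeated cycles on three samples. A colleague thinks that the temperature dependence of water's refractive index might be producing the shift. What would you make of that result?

Water's index does change with temperature, so let me put a sign and a size on it. It falls by a little over 0.0001 per degree in this range, so warming from about 22 to 40 °C lowers it by roughly 0.002 to 0.0025. At 147 nm per refractive index unit, that moves the resonance by roughly 0.3 nm, and towards the blue. Your shift is six or seven times larger and goes the other way, so water cannot be producing it.

Would collapse give a redshift? PNIPAM passes through its transition near 32 °C, comfortably within your heating range. It expels water and packs polymer, which has the higher index, close to the gold, where the plasmon field is strongest. That raises the local index and redshifts the resonance, and reswelling on cooling reverses it, just as you would be seeing on all three samples.

I would attribute the shift to reversible brush collapse. Water slightly masks it, so the polymer's own contribution is probably nearer 2.3 nm.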